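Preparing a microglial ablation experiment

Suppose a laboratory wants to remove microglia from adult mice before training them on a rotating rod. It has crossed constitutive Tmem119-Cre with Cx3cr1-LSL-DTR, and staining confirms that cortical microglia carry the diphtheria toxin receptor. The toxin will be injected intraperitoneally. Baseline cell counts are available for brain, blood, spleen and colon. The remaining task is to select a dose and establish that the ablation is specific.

Raising the dose until microglia disappear and then inspecting familiar organs can miss a more sensitive population elsewhere. Adult lung interstitial macrophages actively express both Tmem119 and Cx3cr1. In this cross, expect them to die at roughly a tenth of a dose that reduces microglia, even when blood, spleen and gut look normal.

1. Screen both drivers across the body, using expression data or staining, and collect the organs where they overlap. Always include lung for this cross.

2. Give priority to cells with current Cre protein and strong Cx3cr1 promoter activity. Lineage labeling alone overpredicts killing.

3. Give separate groups single doses of 0, 50, about 150 and 500 ng per mouse. Include toxin-treated littermates lacking the receptor. Escalate or repeat only if microglial loss is insufficient.

4. Harvest brain and peripheral organs together on days 1, 3 and 7, and during the training window. After a low dose, the lung population falls within a day and refills in about a week.

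5. Among live CD45-positive lung cells, first set aside F4/80-positive, CD11c-high alveolar macrophages, whose abundance can conceal the loss. Then gate low-side-scatter cells positive for CD11b and F4/80. Divide the CD64-positive interstitial macrophages by CD206 and the CD64-negative monocytes by Ly6C. Count neutrophils and eosinophils to assess inflammation.

6. Compare absolute counts across doses. If none affects microglia alone, add a low-dose group to the training experiment, having confirmed lung depletion with intact microglia throughout that window.

A motor deficit in the low-dose group argues against microglial loss as the sole cause, although this group cannot control for other high-dose effects. The tenfold gap is approximate, resting on one cross and differing harvest times. It does not establish that 500 ng removes most microglia or that lung macrophage loss alters behavior. Titrate again whenever the driver, route or toxin lot changes.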